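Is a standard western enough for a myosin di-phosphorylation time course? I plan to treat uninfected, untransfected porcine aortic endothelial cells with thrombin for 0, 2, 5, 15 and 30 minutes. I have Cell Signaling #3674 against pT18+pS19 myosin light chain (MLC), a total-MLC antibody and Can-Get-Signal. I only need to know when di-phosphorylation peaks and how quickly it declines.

Use the standard western, and read the #3674 band as di-phosphorylated MLC.

This antibody does mislead people who express site mutants. On blots of thrombin-stimulated porcine endothelial cells, it detects introduced S19A that is phosphorylated only at T18, so one phosphate gets counted as two. Such experiments need Phos-tag gels, which separate MLC by phosphate number.

Your cells are uninfected and untransfected, so all their MLC is native. In these lysates #3674 picks out the di-phosphorylated form, and ordinary blots give a thrombin time course similar to the one from Phos-tag gels.

1. Prepare a matched dish for each of your five time points, leaving the zero-minute dish unstimulated.
2. Stop each dish quickly and in the same way, using denaturing conditions so that kinases and phosphatases cannot keep working.
3. Load equal amounts of protein on two ordinary SDS-PAGE gels, with the whole series on each gel.
4. Transfer the proteins, then fix the membranes for 45 minutes in PBS with 0.5% formaldehyde. Wash and block them.
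5. Probe one with #3674 and the other for total MLC, each at 1:2,000 in Can-Get-Signal for 60–90 minutes.
6. Wash, apply the secondary antibodies, and take exposures in which the strongest band remains within the linear range. A saturated band would flatten the peak you want to locate.
7. Divide each #3674 signal by its total-MLC signal and plot the ratio against time. Repeat with independent cultures.

The ratio tracks relative change and does not give the percentage of molecules carrying two phosphates. Relative change is all you need for the timing of the peak and decline, so go ahead with ordinary gels.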